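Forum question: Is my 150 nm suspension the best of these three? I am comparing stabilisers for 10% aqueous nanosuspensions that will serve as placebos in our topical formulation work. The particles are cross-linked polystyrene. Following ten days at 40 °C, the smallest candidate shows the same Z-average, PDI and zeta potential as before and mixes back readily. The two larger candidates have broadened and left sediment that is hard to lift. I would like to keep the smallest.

Best answer: Keep it, because your reading is sound. You would need to search for needles under a microscope before ranking if these were drug crystals with appreciable solubility in the liquid. In that situation, the finest particles can dissolve and regrow as large crystals while the average barely moves. Cross-linked polystyrene neither dissolves in water nor recrystallises, so that route is closed. Your suspensions can fail by aggregating or caking, and you have measured both. Confirm the result with a second preparation, and describe it as stable under the conditions tested.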